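Real effects can disappear when the reference sample is pushed the same way as the test sample. Materials laboratories see this when they judge antiviral coatings against stainless steel. Left wet for a day, the metal alone can greatly deplete some viruses, so an effective coating seems to add nothing.

Pharmacologists see it with CLR03, a non-binding version of the inhibitor CLR01. Without serum, it reduces fibroblast viability at doses where CLR01 is tolerated, and nobody knows why. The control signal sinks, disguising real inhibition. We ask users of our breeding service to keep both examples in mind.

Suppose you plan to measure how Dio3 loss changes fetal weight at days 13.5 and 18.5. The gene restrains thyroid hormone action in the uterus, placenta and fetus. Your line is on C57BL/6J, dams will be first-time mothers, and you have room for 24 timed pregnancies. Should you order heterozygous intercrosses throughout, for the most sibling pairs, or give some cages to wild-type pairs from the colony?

An order consisting entirely of intercrosses leaves no animal beyond the mutation's reach, and shared changes cannot show up as differences. The null is your coating or inhibitor. Its wild-type sibling, with a mutant mother and mutant neighbours, is your steel or analogue. You could report normal growth at day 13.5 when the entire litter is small. Contact time and dose can be reduced, but siblings cannot avoid sharing a pregnancy, so you need an outside reference.

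We recommend the mixed order. Wild types from Dio3 intercrosses can be delayed or malformed, although hormone exposure remains only a proposed cause. In this particular line, intercross litters tend to be light at the earlier age and heavy near term, so analyse the ages separately.

Ask us for concurrent wild-type × wild-type matings for both collections, matched for breeder age and parity. Use pilot variation between litters to check that 24 dams will suffice. Then compare nulls with their wild-type siblings, and those siblings with offspring of wild-type parents, reporting both differences and their sum.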